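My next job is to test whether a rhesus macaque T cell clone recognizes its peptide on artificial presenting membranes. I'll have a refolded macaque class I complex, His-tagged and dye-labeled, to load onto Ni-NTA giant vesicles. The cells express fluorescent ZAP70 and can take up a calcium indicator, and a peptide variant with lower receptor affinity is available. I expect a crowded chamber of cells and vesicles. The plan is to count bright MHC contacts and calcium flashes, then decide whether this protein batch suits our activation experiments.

Before counting anything, I need to know what this protein does without cells. Mouse and human class I complexes prepared this way pull vesicles together and build up at the junctions with no receptor around. The macaque version may behave likewise, and in a crowded chamber those junctions would inflate my count.

I'll start with a cell-free sample of the vesicles, coated at the density planned for the T cells and stained with a lipid dye. CD58 by itself will be my negative control. CD2 vesicles combined with CD58 vesicles will show that I can detect real accumulation. At each junction I'll take the intensity and divide it by the two vesicles' free-membrane intensities added together, so plain overlap comes out at 1. If the macaque complex comes out above both CD58 alone and the lipid stain, it self-binds. If it doesn't, I can proceed with the cell assay.

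Self-binding wouldn't force me to throw the batch away. T cells can still tell apart self-binding complexes whose receptor affinities differ about threefold, with the stronger one giving more enrichment and more ZAP70 recruitment. That gives me a way forward.

I'd refold the same MHC with the weaker peptide, check it alone too, and match the loading of the two preparations. I'd identify the cells by their own fluorescence and score only places where a vesicle meets a cell. At each of those, I'd measure MHC intensity relative to that vesicle's free membrane, along with ZAP70 recruitment relative to the rest of the cell.

The mere presence of calcium flashes won't decide it, because a weaker peptide can trigger them too. If the complex self-binds, the batch goes into our activation experiments provided the cognate peptide gives clearly more MHC enrichment and ZAP70 recruitment at cell contacts than the weaker variant.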